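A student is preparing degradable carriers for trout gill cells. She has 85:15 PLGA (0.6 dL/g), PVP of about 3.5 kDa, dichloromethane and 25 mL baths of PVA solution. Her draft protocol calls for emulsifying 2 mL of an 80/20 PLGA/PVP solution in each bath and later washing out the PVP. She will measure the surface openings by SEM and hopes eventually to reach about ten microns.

**1. Which quantity should she settle first, and at what value?**

She should settle the oil-to-water ratio. Her draft uses 8% v/v, far beyond the 2–2.5% at which this blend forms micron-scale pores. From 3%, pores are small or missing. The starting rule is oil volume = 0.02 × bath volume, which gives her 0.5 mL.

**2. Would it be safer to use so little dichloromethane that it all dissolves in the bath?**

No. Water takes up roughly 1–1.5% v/v, and the best ratio lies somewhat higher. At 1%, she would get submicron pores. Because pore size falls on both sides of the peak, a fine texture does not reveal the direction of the error. The peak's position is not firmly established, so she should compare 1.5%, 2%, 2.5% and 3%, using 0.375, 0.5, 0.625 and 0.75 mL. She should repeat this if she changes polymer grade, concentration, mixing or evaporation.

**3. How does she get from the raw materials to finished carriers?**

She dissolves the polymers in dichloromethane at 200 g/L total, injects the chosen volume into 0.5% w/v PVA, and homogenizes for one minute at 10,000–13,000 rpm. She evaporates the solvent overnight at room temperature, freeze-dries, washes out the PVP and sieves between 40 and 100 µm.

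To approach ten microns, she keeps the ratio at 2% and shifts the blend toward 40/60 PLGA/PVP. She can widen the openings with 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), followed by fiftyfold dilution in water. Five minutes risks destroying the cores, and etching will not reliably repair a batch made at the wrong ratio.

She then measures pores on several particles by SEM, confirms PVP removal by FTIR, and counts cells per particle to learn whether her gill cells benefit.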